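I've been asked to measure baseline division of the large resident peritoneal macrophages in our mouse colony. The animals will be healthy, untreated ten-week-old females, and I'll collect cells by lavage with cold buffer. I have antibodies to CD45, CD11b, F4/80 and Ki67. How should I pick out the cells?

Enzyme damage to surface antigens needn't concern me, since lavage involves no digestion.

I'd be leaning on F4/80 for identity, which fails when other cells look the same by that measure. A zebrafish pacemaker reporter misleads this way in mutant hearts, where it lights up accumulating surface cells. In cold brown fat, F4/80+ dendritic cells probably masquerade as dividing macrophages.

That needs overlapping populations in an uncharacterised setting. The resting peritoneal cavity is thoroughly characterised: its large resident macrophages form a distinct F4/80-bright cloud, well above dendritic cells and eosinophils.

I'll use the standard gate, then: live CD45+ singlets, followed by CD11b-high, F4/80-bright cells. I'll set the Ki67 threshold with a fluorescence-minus-one control and report one percentage per mouse.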